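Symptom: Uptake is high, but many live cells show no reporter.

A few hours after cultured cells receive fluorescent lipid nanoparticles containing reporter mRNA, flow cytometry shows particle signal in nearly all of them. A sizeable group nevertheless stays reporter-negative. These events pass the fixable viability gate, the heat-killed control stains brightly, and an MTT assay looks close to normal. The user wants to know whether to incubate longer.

Possible cause: The particles have damaged some cells, which keep their particle signal but barely express. An amine-reactive dye can miss roughly half of them. Neither heat-killed controls nor MTT rules this out.

Diagnosis: Back-gate the particle-positive, reporter-negative singlets onto forward and side scatter, beside untreated cells. Look for a cluster shifted down in forward scatter only. Then incubate unfixed, treated cells with propidium iodide (5 µg/mL) and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes at room temperature, protected from light. Dilute in that buffer and run unwashed.

Remedy: If the shifted cluster stains, report it separately as damaged or dying, with its frequency, uptake and expression. Count only unstained cells in the main cluster as live, and reserve delay or failed endosomal escape as explanations for those. Longer incubation can look like a cure simply because damaged cells disappear, so track absolute counts.

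Note: The dye problem is documented only for eFluor 450 at one dilution in HeLa cells. If your scatter is unchanged and the stains agree, keep your gates.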